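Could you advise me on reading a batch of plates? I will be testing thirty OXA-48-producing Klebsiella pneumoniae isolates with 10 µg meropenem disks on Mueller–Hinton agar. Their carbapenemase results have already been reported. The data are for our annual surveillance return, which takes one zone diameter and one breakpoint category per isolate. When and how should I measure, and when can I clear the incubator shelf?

Read them after the normal overnight incubation specified by your breakpoint standard.

OXA-48 producers do need longer when someone wants to call a heteroresistance screen negative, because a zone that is clear at 20 hours can contain colonies by 40. Your return asks only for diameters and categories. Breakpoints are calibrated to the standard reading time, so that reading is the correct one, and a second-day diameter could not be interpreted against them.

Follow your standard's inoculum, temperature and incubation window, and first check that the quality control strain falls within its accepted range. View each plate from the back against a dark background in reflected light, and measure the zone to the nearest millimeter. If distinct colonies are already inside it, check purity and apply your standard's rule for measuring such zones. Growth right up to the disk is resistant. Convert each diameter using the current table, leaving the carbapenemase report in place even when the category is susceptible.

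Once quality control passes and the readings are recorded, submit them and discard the plates.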